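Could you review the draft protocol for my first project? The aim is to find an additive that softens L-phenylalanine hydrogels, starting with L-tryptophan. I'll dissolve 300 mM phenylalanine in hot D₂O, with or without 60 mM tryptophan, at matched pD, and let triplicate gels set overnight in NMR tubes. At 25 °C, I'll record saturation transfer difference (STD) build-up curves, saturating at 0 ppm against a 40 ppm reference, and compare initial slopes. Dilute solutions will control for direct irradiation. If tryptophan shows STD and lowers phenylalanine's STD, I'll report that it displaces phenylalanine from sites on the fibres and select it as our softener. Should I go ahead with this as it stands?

We can start with where the STD signal comes from. We saturate broad resonances of the fibres, and molecules exchanging with them carry that saturation into solution. We then measure it as a fraction of the dissolved signal, so it depends on the amount of fibre, its accessible surface, the exchange rate and the size of the free pool.

Several problems are already covered. Matched pD controls ionisation, dilute solutions test direct irradiation, and initial slopes reduce bias from differing longitudinal relaxation. Triplicates show how reproducibly the gels set.

But we add tryptophan before the fibres form, so we cannot assume that both samples contain the same network. Phenylalanine's solubility at 25 °C is roughly 180 mM, meaning much of our 300 mM remains dissolved. If tryptophan keeps more in solution, we have less fibre supplying saturation and a larger pool sharing it. Phenylalanine's STD then falls without any displacement. Thicker fibres or slower exchange could do the same, while tryptophan could show STD by co-assembling or binding elsewhere. Our dilute controls contain no fibres and cannot distinguish these cases.

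Now we ask whether any of this predicts softness. Less fibre might soften the gel, but thicker bundles might stiffen it, and true displacement at the surface might leave the load-bearing junctions untouched. The same STD result could therefore accompany a softer, stiffer or unchanged gel.

As it stands, we run a serious risk of reporting the wrong mechanism and choosing an additive that does not soften. We should instead select on the storage modulus of matched gels, measured by oscillatory rheology at 25 °C. Alongside that, we should quantify dissolved phenylalanine in fully relaxed spectra against a concentration standard, to see whether tryptophan changes the amount assembled. STD can then support an interaction with the network, but we should leave out the displacement claim.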